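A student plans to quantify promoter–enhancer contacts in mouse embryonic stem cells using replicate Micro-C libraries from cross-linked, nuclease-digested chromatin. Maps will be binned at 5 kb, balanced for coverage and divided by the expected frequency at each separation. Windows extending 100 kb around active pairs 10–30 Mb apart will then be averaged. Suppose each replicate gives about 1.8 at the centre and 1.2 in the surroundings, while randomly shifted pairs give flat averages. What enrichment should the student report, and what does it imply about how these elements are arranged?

Let's put three levels on the board: 1.0 for typical loci at this separation, 1.2 for the neighbourhoods of active pairs, and 1.8 for the pairs themselves. Active regions tend to share a compartment, which can lift the whole window. Crediting all of the 1.8 to the elements would include that broad association, so we divide 1.8 by 1.2 and get 1.5.

Now suppose that answer proved wrong despite agreeing replicates and flat shifted controls. We would need a bias that is reproducible and tied to the elements themselves, since shifting moves us off them. That leads us back to digestion and balancing. Nuclease treats open chromatin differently, changing how many ligatable ends we recover. Balancing corrects total coverage, but totals are dominated by short-range contacts, so an active bin could remain slightly overrepresented with every distant partner.

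How large would that residue have to be? Each anchor would need a factor of about 1.22, the square root of 1.5, after balancing. It would also lift that anchor's entire row or column, so we would see a bright cross at about 1.47 running to the window's edges, against corners of 1.2. A faint cross is plausible, but a central spot over surroundings near 1.2 doesn't fit one strong enough to explain the peak. We can confirm this from the existing average by multiplying the two arm values and dividing by the corner value, which gives the centre expected from independent anchor effects.

The student should therefore report about 1.5-fold enrichment over local background, giving the 1.8 and 1.2 alongside it. Active promoters and enhancers show a modest, focal preference for one another across 10–30 Mb, beyond the association of their neighbourhoods. Because baseline contact at these distances is very rare, we should picture occasional encounters spread over many pairs and cells. The average does not establish stable loops or regulation of particular genes.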